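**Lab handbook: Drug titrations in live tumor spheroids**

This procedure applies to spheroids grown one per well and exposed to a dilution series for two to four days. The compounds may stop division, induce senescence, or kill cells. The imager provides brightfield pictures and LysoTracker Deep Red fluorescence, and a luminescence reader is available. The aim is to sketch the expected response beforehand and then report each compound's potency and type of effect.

1. **Predict that total fluorescence will fall with dose.** The dye's reputation as a senescence marker suggests a peak, but in spheroids it stains the living outer layers and tracks viable tissue. Arrest raises mean intensity only slightly while leaving less tissue than in controls. Sketch one descending sigmoid if arrest and killing overlap, or a modest drop followed by a larger one if they separate.

2. **Extend the series well below visibly lethal doses.** The signal can halve at concentrations severalfold lower than those that activate caspases or disrupt shape.

3. **Keep diameters below about 450 µm.** Larger spheroids develop apoptotic cores without treatment.

4. **Measure ATP in spare wells at dosing.** This gives the baseline for judging net growth or loss.

5. **Add a caspase-3/7 probe with the drug.** It reveals apoptotic regions, which Deep Red largely leaves unstained.

6. **Add 20 nM Deep Red after treatment.** Follow uptake and fix a reading time near the plateau, usually around eight hours, so that wells are comparable.

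7. **Record total and mean fluorescence, area, and roundness.** Calculate roundness as perimeter²/(4π × area). Values rising above one help expose disintegration that would otherwise resemble growth.

8. **Normalize to vehicle and fit each phase.** Place each EC50 halfway between that phase's maximum and minimum, because one fit would blur separate effects.

9. **Measure final ATP in the imaged wells.** Expect EC50 values within about twofold, although either assay can show a response that the other misses.

10. **Locate the dose where final ATP equals baseline.** Provisionally call lower doses cytostatic and higher ones cytotoxic. Small, intact, bright spheroids with little caspase signal support arrest, while dim, caspase-positive ones support killing.

The supporting evidence is limited. Longer exposures, drugs acting on lysosomes, and other LysoTracker variants may behave differently, so validate each new setup against ATP.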